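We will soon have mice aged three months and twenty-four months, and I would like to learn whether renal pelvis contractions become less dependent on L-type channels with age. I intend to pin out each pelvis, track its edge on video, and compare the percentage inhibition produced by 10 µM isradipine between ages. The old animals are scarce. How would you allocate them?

Divide each age group among four treatments: isradipine, nicardipine, the T-type blocker TTA-A2 and vehicle. In mouse renal pelvis, 10 µM isradipine reduces or abolishes contractions, but 10 µM nicardipine hardly changes them. The same animals could thus look L-type dependent or independent, and an age difference with one drug would establish only altered sensitivity to that drug.

Use a separate preparation for each treatment, placing the two pelves from a mouse in different groups and accounting for that pairing in the analysis. Cumulative dosing will save tissue. After a baseline, go from 1 nM to 10 µM in tenfold increments, each with a ten-minute wait and a five-minute video. Normalise frequency and wall excursion to baseline, and compare with vehicle at the same age.

Expect TTA-A2 to stop contractions at the top concentration, at least in young tissue, although that will not identify isradipine's target. Submicromolar suppression by both dihydropyridines supports L-type dependence at that age. Wherever they disagree, leave the channel unnamed and present the age comparison separately for each drug.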